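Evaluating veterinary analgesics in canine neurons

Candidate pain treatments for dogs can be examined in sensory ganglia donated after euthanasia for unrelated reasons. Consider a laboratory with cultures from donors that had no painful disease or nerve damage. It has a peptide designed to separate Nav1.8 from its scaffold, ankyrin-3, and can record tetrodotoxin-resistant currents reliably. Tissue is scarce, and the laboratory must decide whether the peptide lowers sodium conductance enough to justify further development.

Scarce cells are best spent mainly on sensitized conditions. The contribution of ankyrin-3 to sodium conductance emerges after injury or cAMP signaling, so a comparison in quiet cultures can discard an effective compound.

Cultures first receive a nontoxic dose of peptide or scrambled control for 24 hours. They are then incubated with 250 µM 8-Br-cAMP for 30 minutes at 37°C, directly before recording within a short, fixed window. Conductance is calculated as Gmax = Imax/(Vtest − Vrev), where Imax is peak current density, Vtest is the voltage producing it, and Vrev is the sodium reversal potential. Activity appears as a donor-adjusted reduction relative to the stimulated control.

These conditions derive from limited rodent work and require a canine pilot with unstimulated groups. Stimulation must demonstrably increase control conductance before a negative result carries weight. The tetrodotoxin-resistant increase may be only a fifth to a half, making total sodium conductance an easier initial check. No peptide effect is expected at rest, and a reduction there should prompt tests for toxicity or direct channel block.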